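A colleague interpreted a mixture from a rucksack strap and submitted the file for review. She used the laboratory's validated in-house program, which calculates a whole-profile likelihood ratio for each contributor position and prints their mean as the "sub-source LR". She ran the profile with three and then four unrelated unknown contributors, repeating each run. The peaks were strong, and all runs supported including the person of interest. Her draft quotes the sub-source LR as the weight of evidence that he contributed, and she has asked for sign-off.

Establish first how the quoted number is calculated, since that decides whether it answers the question. For N unrelated unknowns, the LR for contributing at all is (1/N) × Σᵢ Πₗ LR(i,l), with i indexing positions and l indexing loci. Her program completes the whole-profile calculation for each position before taking the mean. This is exactly that formula, so her choice of the sub-source LR is correct.

The same label causes trouble in MaSTR, where it has been attached to the Simple LR. That statistic combines loci without following position, and it tends to put non-contributors above 1 when the count is one too high. MaSTR users therefore need its Overall LR, labelled "sub-sub-source". Her program already does the proper averaging, so there is no reason to substitute another output.

The rest is an ordinary review.

1. Confirm that the draft names the program, its version, the statistic and the propositions, and that the number was copied correctly.

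2. Check that the sample lies within the range covered by the existing validation. That record should include known mixtures analysed at, below and above their true counts, and non-contributor checks in which no more than about 1/x reach an LR of x.

3. Compare the three-person and four-person results. A changed conclusion would need disclosure, but hers support inclusion under both. The report need not claim that the count is settled.

4. Compare the repeat runs against the laboratory's tolerance, with agreement within about tenfold as a rough guide.

5. Consider whether reamplification is needed. It is valuable for trace DNA, where dropout can greatly alter an LR, but her strong profile gives no particular reason for it.

Once these routine checks are initialled, sign off the report with the sub-source LR as she drafted it.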